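Seeing actin cones sweep along a bundle of fruit fly sperm, you might conclude that the sperm have been separated. In some mutants, however, the cones travel without giving each sperm its own membrane, as electron microscopy reveals. Watching machinery move overestimates how often it completes its job.

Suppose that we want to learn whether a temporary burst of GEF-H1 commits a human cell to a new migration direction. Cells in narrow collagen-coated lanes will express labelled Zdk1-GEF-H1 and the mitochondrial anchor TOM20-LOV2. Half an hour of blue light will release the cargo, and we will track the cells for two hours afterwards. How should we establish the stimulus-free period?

Here too, a visibly working mechanism could be taken as proof of an outcome that needs more.

| Role | Sperm | Light switch |
|---|---|---|
| Encouraging sign | Cones travel | Cargo is released and LOV2 resets |
| Further need | Membrane encloses each cell | Mobile cargo meets accessible anchors |
| Real outcome | Separate sperm | Cytosol cleared |

Equating darkness with clearance could make cells that are still being driven appear committed.

Remember that plain TOM20-LOV2 recaptures this cargo poorly, with aggregation the probable reason. Place moxBFP, bounded by coiled-coil linkers, between TOM20 and LOV2. After prolonged light, about half of cells will still fail, so track at least twice your target. Allow about 30 minutes of darkness, and count a cell as stimulus-free only once its cytosolic signal has returned to baseline and its mitochondria have regained cargo. Report how many never qualify.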